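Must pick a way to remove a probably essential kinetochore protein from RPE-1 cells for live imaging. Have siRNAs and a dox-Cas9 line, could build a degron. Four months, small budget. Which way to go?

I'd start with the siRNAs and use dox-Cas9 as independent confirmation. Both are in hand, whereas a homozygous degron in RPE-1 could take three of your four months.

Reverse transfect two or three siRNAs separately at 10 to 20 nM with RNAiMAX, alongside a nontargeting control. Check depletion at 24, 48 and 72 hours by kinetochore immunofluorescence, since a small residual pool can still function. Film every 3 to 5 minutes from the earliest good depletion, using H2B-GFP or about 100 nM SiR-DNA. Aim to catch the first affected mitosis, because RPE-1 cells often arrest through p53 afterward. Start an siRNA-resistant rescue construct now, as off-target MAD2 depletion can produce convincing mitotic phenotypes.

Two things would change my choice:

- If knockdown is incomplete after three weeks, make Cas9 the main approach. Use two or three guides and image about three to five days after induction. Expect a mixed population, so fix and stain after filming to identify depleted cells.
- If you need removal at a particular mitotic stage, or the protein is very stable, as several inner kinetochore proteins are, start the degron now. I'd use dTAG, which needs only the knock-in and typically works within hours. Check the parental line's drug resistance first, since hTERT RPE-1 is already hygromycin resistant and often tolerates puromycin.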